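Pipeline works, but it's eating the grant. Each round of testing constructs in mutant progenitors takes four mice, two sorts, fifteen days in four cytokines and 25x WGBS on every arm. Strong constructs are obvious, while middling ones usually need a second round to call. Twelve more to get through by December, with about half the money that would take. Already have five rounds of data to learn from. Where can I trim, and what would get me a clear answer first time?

Cut the 25x WGBS and spend some of the savings on replicates. Downsample your five rounds to 1x or 2x and score each arm by pooled methylation across a fixed set of DMRs from fresh mutant marrow. If the rankings hold, go shallow, banking DNA for deep sequencing of winners.

Middling calls probably reflect mouse and expression differences, which depth won't fix. If your mutant retains DNMT3A activity, vector controls also tend to remethylate in culture, and halving the gap to wild type roughly quadruples the replicates needed. Run two batches of six constructs, splitting each of four unpooled mice across every arm, including vector and a strong reference. Gate on matched reporter brightness and compare with same-day vector within mouse. Use your old variance and day 15 gap to check that four is enough, and set the pass mark beforehand.

Replace the first sort with c-Kit beads if it only enriches progenitors. Keep the cytokines and fifteen days, since weaker constructs need time, but shrink the culture volumes.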